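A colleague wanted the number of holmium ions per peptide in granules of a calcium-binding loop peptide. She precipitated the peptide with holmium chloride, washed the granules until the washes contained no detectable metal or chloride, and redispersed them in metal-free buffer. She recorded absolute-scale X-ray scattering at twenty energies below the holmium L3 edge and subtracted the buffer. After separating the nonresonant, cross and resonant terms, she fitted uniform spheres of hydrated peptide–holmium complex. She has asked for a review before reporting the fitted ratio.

Her model suits this sample, and she should go ahead with it.

A uniform-sphere fit assigns every metal ion in a granule to the peptide. That becomes misleading when granules sit in excess lanthanide salt, because they can accumulate salt that background subtraction leaves behind. Such samples need a separate salt phase in the model. Hers, however, were washed until neither metal nor chloride came out, and were measured in metal-free buffer. The holmium that remains can reasonably be counted as bound. A salt phase would only introduce poorly determined parameters and could take real bound metal away from the peptide.

The remaining checks are routine. She should confirm that the resonant, cross and nonresonant terms satisfy I_R ≥ I_C²/I_S, and that one set of parameters describes all three curves. She should also keep the density of the complex plausible and state how much the ratio moves across that range. She can then report it as holmium retained per peptide after washing.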